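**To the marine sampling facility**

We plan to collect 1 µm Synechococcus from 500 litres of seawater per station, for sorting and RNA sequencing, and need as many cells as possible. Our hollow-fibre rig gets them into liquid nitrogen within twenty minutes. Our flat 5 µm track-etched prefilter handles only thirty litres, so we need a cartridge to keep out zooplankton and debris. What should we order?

**Reply**

Most people would worry about slow handling, but twenty minutes is already the working target for RNA.

I would concentrate on the part you will throw away. Removing unwanted material can take much of the target too, and the remainder gives no sign of it. When a crab's hormone-storing organs are dissected, small hormone-rich regions are easily left behind, making the stores look depleted. Your used cartridge could likewise carry off cells, leaving you short of RNA from perfectly rich water.

Don't choose by cell diameter or by your old rating. Even 20 µm polymer cartridges, pleated or spun-bonded, can lose roughly 35–45% of these cells, probably within their fibres. Order a few 35 µm pleated polypropylene cartridges, which can recover about as much as your membrane, and sort out the additional plankton afterwards.

The evidence is narrow, so test before buying in bulk. Run diluted culture through the whole rig at working flow, in replicate, and count input and recovered cells by cytometry. Go coarser if recovery falls clearly below the membrane's, then confirm with 500 litres of natural water.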